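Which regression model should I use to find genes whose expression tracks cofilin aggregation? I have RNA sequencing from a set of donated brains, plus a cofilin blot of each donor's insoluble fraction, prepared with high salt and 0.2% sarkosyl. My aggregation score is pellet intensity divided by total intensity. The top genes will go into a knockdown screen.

Fix the score before choosing a model. Cofilin binds actin, which those washes leave behind, so your ratio may mostly track normal binding. Donors with aggregates could score lowest, reversing your gene associations. Dividing by total cannot separate the pools.

Re-extract tissue, strengthening the detergent and salt washes until pellets lose detectable actin yet keep a known aggregate. Model cofilin in those pellets, using logistic regression on blinded present-or-absent calls if bands are faint. This concern is extrapolated from another actin-binding protein, so plot the new scores against the old to check.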